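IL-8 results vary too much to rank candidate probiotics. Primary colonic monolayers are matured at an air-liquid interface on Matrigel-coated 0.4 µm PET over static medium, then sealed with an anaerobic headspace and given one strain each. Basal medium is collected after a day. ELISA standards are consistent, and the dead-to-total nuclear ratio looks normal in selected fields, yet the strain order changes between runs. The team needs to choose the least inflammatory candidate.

Check for missing epithelium first by imaging entire membranes. Sheets that thrive in air on this support can break apart under anaerobic coculture. Shed cells escape nuclear counts, and low IL-8 may simply mean that few cells remain. Extra ELISA replicates cannot correct that.

Rebuild the cultures on 8 µm PET with an anchored collagen film. Changing pore size alone prevents confluence.

1. Expose 8 µm PET (100,000 pores/cm²) to plasma for 5 minutes, then to 5% aqueous 3-aminopropyltriethoxysilane for an hour. Wash, treat with 1% glutaraldehyde for 30 minutes, and air-dry.
2. Mix rat-tail collagen I to 1 mg/mL in PBS containing 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid.
3. With the membrane on silicone, cast 200 µL in a 12 mm mold for 30 minutes at 37 °C.
4. Remove the mold, dry for at least 5 hours at 40 °C, and give three water rinses.
5. Mount on oxygen-impermeable inserts using medical double-sided tape. Apply 70% ethanol, dry, and rinse in PBS.
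6. Add 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.
7. Culture for six days submerged and four exposed to air. From air exposure onward, provide 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium at 20 ng/mL Wnt-3a.
8. Plug the tops in an anaerobic chamber and return them to the normal incubator. Verify apical oxygen below 1% within about 18 hours.

Validation is sparse, so pilot each donor through bacterial exposure beside the old inserts. Keep coculture to one day where possible, as death increases on the second.

Rank strains only from intact sheets. The composite can raise resting IL-8 severalfold, so compare each strain with bacteria-free controls sharing its donor, support, and atmosphere.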